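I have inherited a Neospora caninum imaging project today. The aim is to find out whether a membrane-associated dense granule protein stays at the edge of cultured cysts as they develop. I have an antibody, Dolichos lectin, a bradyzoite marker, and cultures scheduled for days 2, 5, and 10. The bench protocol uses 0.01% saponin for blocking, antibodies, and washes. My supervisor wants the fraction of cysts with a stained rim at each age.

Using one protocol throughout sounds fair, but it assumes that cysts of every age respond to detergent alike. In Toxoplasma, continuous saponin can remove GRA5 from mature rims and make it seem to move inward. I do not know whether Neospora behaves that way, so I will pilot days 2 and 10 first.

After fixing and quenching, I will give one coverslip 0.01% saponin for 10 minutes, wash it, and leave detergent out of every later solution. That should favor retention, but it may keep the lectin from reaching young walls. A second coverslip will therefore have saponin throughout, and a third will have 0.2% Triton X-100 for stronger access and as an extraction control.

I will find cysts by transmitted light and confirm them with the bradyzoite marker, so that unstained walls do not shrink my denominator. For each age and treatment, I will divide rim-positive cysts by cysts imaged. A rim that survives only the pulse points to extraction. If both saponin treatments agree, this protein may simply tolerate the bench protocol.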